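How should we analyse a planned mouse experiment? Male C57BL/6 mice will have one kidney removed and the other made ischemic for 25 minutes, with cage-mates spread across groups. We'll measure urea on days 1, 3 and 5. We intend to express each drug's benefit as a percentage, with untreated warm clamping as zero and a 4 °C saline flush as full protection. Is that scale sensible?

Your scale rests on a control that is assumed to protect, but which also strips tissue of its own fluid during oxygen starvation. Unbuffered replacements probably encourage swelling once ion pumps falter. If saline does that here, your denominator could shrink or change sign, inflating drug effects or making helpful drugs score negatively.

In rats, cold saline can cause worse, longer-lasting injury than 30 minutes of warm clamping, while HTK preservation solution injures less than saline, especially at 4 °C. Even the rat results vary among labs, so in mice this is only a suspicion. Pilot sham, warm clamp, cold saline and cold HTK groups with matched ischemia times, comparing urea two-sided and scoring necrosis on days 3 and 5. Unless a flush proves clearly protective, anchor the scale to shams and report the raw differences too.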